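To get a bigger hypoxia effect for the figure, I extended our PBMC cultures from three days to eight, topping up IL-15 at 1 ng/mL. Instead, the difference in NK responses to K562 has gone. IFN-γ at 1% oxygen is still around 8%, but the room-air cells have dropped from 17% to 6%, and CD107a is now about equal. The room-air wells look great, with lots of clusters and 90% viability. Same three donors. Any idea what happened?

Most likely your room-air NK cells have been dividing, which fits those clusters. IFN-γ output tends to fall with successive divisions, while cells at 1% oxygen barely divide and keep theirs, so by a week the gap can close or reverse. CD107a evens out too, though division explains that less well.

For the figure, I'd go back to three days, where you had about a twofold difference, and add donors. Show both arms and report that the effect depends on timing. If you want a late time point, measure K562 death, since hypoxic killing can stay impaired despite equal CD107a.

To check, label with CellTrace Violet before seeding and compare IFN-γ at equal division numbers. If undivided room-air cells respond much better than divided ones, that points to proliferation. Otherwise, consider these causes:

1. IL-15 or nutrients ran short. Keep cells near 1 million/mL and replace half the medium, with fresh IL-15, every two days.
2. Continuous IL-15 left the NK cells less responsive, although this is better established at higher doses.
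3. The cell mix changed, altering your NK:K562 ratio or the subsets in your gate. Check NK counts and CD56/CD16 profiles in your existing files, and plate by live NK number.

To separate these, wash some day-eight cells and replate overnight at 1 million/mL in fresh medium with 0, 1 or 10 ng/mL IL-15, then challenge at matched NK:K562 ratios alongside an unfed sample. Recovery with IL-15 points to underfeeding, while better recovery without it suggests overstimulation. Include freshly thawed, overnight-primed PBMCs to check that the K562 and staining still work.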